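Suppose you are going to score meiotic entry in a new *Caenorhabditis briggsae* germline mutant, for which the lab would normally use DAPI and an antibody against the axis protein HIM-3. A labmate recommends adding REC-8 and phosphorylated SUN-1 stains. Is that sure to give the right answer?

No. That panel reveals entry in a *C. elegans* mutant that enters without detectable HIM-3, but it needs validating in your species.

1. Stain wild type alongside, to verify that each antibody marks the transition.
2. Compare HIM-3, nucleoplasmic REC-8 and nuclear shape. If they agree, keep that panel.
3. If only the mutant lacks HIM-3 despite falling REC-8 and crescents, confirm antibody penetration and try phospho-SUN-1 first, since missing HIM-3 alone cannot establish a block.
4. Score an accompanying positive zone as entry. Otherwise, defer the call and try another marker.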